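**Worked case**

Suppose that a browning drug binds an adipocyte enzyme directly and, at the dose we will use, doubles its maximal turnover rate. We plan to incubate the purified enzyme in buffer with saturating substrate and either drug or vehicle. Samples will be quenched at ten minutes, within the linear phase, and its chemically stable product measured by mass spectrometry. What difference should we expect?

A rate is being read from a single amount, which is risky whenever removal can vary too. In living adipocytes, a metabolite may drop under treatment, possibly by being exported, yet reproduce the drug's effect when supplied. Cellular screens must therefore follow decreases into the raw medium data and rank by specificity to the active drug.

Such a reversal requires a route of loss. This tube has no membrane to cross and no second enzyme to consume the product, which does not decay. Everything made remains to be measured.

Expect about twice as much product with the drug. Subtract the usual blank, divide by ten minutes, and report the ratio of the two rates directly.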